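However carefully you read a Listeria typing gel, you may write down serotype 1/2b for a strain that is really 4b. The PCR detects genes that usually accompany a serotype. Some strains have lost or gained those genes while keeping their surface antigens, and they swell the wrong column.

Now take the heart. In injured mammals, smooth muscle actin marks activated fibroblasts. In surgically injured zebrafish given a drug that blocks regeneration, cells with this actin become more numerous, but they lack an independent fibroblast label. In both fields, a rule learned on familiar material catches strangers when we take it elsewhere.

Try this one.

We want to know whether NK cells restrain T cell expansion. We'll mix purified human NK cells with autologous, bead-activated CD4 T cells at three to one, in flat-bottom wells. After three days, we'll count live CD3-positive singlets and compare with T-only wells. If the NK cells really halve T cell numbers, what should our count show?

Notice that CD3 is our gel band, our actin stain. It earned its reputation in blood and tissues, and we should ask who else wears it in this dish. The analogy can't tell you, but it's known that activated T cells hand CD3 to NK cells, about 6–40% of which can become positive. With so many NK cells present, expect less than a halving, perhaps even an apparent increase. We could miss real suppression. Nor would a CD3−CD4− gate account for the NK cells, since it loses these same cells, along with those that turn CD4-dim.

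Happily, we start with our populations in separate tubes. Check the NK cells' purity, give them 5 µM CFSE for 10–15 minutes at room temperature, quench, wash, and only then mix. Harvest with EDTA and gate live singlets. Call the dye-positive cells NK cells, even with CD3 or dim CD4, and count T cells only among the dye-negative ones.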